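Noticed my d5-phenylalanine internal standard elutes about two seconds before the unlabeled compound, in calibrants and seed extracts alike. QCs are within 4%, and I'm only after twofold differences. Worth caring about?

No, that is normal, and your method is fine for twofold differences. Deuterated compounds often elute slightly earlier in reversed-phase LC because they interact a little more weakly with the stationary phase. Seeing the same shift in calibrants and extracts fits that isotope effect.

The only way it would matter is if a sharp band of ion suppression hit one peak harder than the other. With typical peaks several seconds wide, the two still overlap substantially, and QCs within 4% leave you plenty of margin, particularly if they are made in seed matrix.

As you process the batch, just make sure that:

- The integration and acquisition windows capture both peaks completely, with each assigned its own expected retention time.
- Internal standard areas are broadly similar between the seed groups you are comparing, which you can see from data you already have.

There is no need to change the gradient or buy a 13C standard for this. Note the offset in your method and carry on with the samples.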